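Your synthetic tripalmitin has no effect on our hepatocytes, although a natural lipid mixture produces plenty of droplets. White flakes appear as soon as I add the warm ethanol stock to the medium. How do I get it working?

The flakes are tripalmitin precipitating, so very little is reaching your cells. It melts at about 66°C and is essentially insoluble in water, so it crystallises as soon as the ethanol is diluted. Hepatocytes also take up intact triglyceride poorly, whereas natural mixtures usually supply lipids in more accessible forms.

If you want droplets, switch to fatty acids bound to BSA. Dissolve sodium palmitate at 100 mM in 50% ethanol at 65 to 70°C, then stir it into 10% fatty acid free BSA at 37°C to give 5 mM. Mix for about an hour until clear, filter, and dilute into medium. Keep the pipette tips warm so the stock doesn't solidify in them.

Palmitate alone gives modest droplets and is toxic, so start with 200 µM oleate plus 100 µM palmitate for 16 to 24 hours. Include a matched BSA and ethanol control, with your natural mixture as the positive control, and stain with BODIPY 493/503 or Oil Red O.

If you need tripalmitin itself, melt it with phosphatidylcholine at 75°C, sonicate in equally hot buffer, and cool to 37°C before dosing. Expect a suspension of solid particles with slow uptake. Include a phosphatidylcholine control and confirm loading by microscopy after thorough washing, since particles stuck to cells can pass for droplets.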